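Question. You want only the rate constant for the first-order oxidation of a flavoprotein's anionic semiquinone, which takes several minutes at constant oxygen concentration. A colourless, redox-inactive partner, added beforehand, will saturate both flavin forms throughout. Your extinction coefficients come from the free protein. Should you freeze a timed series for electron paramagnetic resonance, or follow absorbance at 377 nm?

Model answer. Coefficients from one setting are available for use in another, and fixing them wrongly would push error into fitted concentrations. Indeed, partner binding can lower semiquinone absorbance while increasing its yield, causing an optical undercount.

To affect this answer, however, the change must either enter through an absolute concentration or vary during the measurement. A first-order constant needs no absolute concentration, and continuous saturation keeps each form's absorbance per molecule steady. Any dimming alters the trace's amplitude and baseline, but leaves its time constant untouched.

Absorbance is therefore the better choice, giving a continuous record from one sample. Follow 377 nm to the plateau, fit a single exponential with free amplitude and offset, and report the rate constant. The extinction coefficients are never needed.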